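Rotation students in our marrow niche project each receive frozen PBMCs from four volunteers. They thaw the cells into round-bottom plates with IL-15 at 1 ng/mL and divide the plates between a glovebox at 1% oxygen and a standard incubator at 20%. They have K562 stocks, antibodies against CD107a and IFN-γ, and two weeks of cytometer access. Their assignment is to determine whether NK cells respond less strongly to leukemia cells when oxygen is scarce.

1. Plan around a Friday thaw and a Monday challenge, leaving the PBMCs unsorted. Day 3 is when both stains should reveal suppression. Waiting until the next Friday typically leaves CD107a indistinguishable and puts glovebox cells ahead on IFN-γ. Incubator cells seem to give up cytokine output as they proliferate, while glovebox cells hardly divide. Why degranulation converges is less clear.

2. Do not enrich NK cells to tidy up the assay, because their K562 responses look much alike across oxygen levels at either harvest. Antibody-coated targets ask a different question: on day 3, sorted and unsorted cultures both degranulate less in hypoxia, with no definite IFN-γ shortfall.

3. Add a division-tracking dye before plating, and set aside wells for day 7. Your four volunteers then serve as a pilot that shows how large the effects are here.

4. Perform the five-hour K562 incubation where each plate has been living, to keep oxygen constant. Give every condition a target-free well for background subtraction.

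5. Work out (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%) for each volunteer, from the percentage of NK cells staining positive. Present both corrected percentages as well. Otherwise, nobody can tell whether hypoxic cells improved or controls faded.

6. Gate by division number whenever glovebox IFN-γ is higher. An advantage that dwindles between equivalent generations points to proliferation. Apply this before contrasting sets of volunteers, since unequal growth can mimic unequal hypoxia tolerance.

7. Use the day 7 wells to measure K562 death too. Killing weakens from about day 3 and stays weak even once degranulation matches. Granzyme B and TRAIL drop with it, so add a granzyme B stain for corroboration if cells run short.

8. Treat these expectations as provisional directions. They have little replication, day 3 is not an established optimum, and they derive from pressurized cultures, where degranulation can be higher than in our glovebox. Projects using feeder-expanded cells or high-dose IL-15 need a fresh time course, because more killing survives hypoxia in those cells.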